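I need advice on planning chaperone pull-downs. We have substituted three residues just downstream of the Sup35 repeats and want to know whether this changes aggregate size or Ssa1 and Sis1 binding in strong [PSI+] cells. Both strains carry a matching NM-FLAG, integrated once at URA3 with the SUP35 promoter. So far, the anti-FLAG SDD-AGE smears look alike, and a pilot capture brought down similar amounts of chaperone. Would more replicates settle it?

More replicates could simply reproduce a false negative. Even matched, single-copy, native-promoter NM can cancel a mutation's size effect. The evidence comes from one deletion in one background, so test your mutant directly.

1. Start with strains lacking NM-FLAG. Compare them by SDD-AGE with anti-Sup35 at equal protein levels, and base your size claim on them.
2. For capture, insert a small epitope between the M and C domains of full-length Sup35, matching each allele. Run these strains beside the untagged pair, and proceed only if any shift keeps its direction and approximate size.
3. Determine the soluble fraction, s, by dividing the signal entering an SDS-polyacrylamide gel after heating in SDS at 53°C by that after 100°C.
4. Calculate binding as co-captured chaperone / [captured Sup35 × (1 − s)].
5. If the shift is slight or absent, give untagged cells 3 mM guanidine hydrochloride for about 12 hours, wash before they are cured, and count seeds during recovery. With conversion unchanged, slower recovery, larger aggregates and more soluble protein indicate impaired fragmentation.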